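A pull-down is meant to measure how well one protein, the bait, captures another, the prey. People divide recovered prey by recovered bait to allow for losses. But under stringent washing, more bait can stay on the beads when prey binds. A poorly binding mutant then gets a smaller divisor, and looks better than it is.

Urine chemists divide metabolite concentrations by osmolality, the overall concentration of dissolved particles, to allow for dilution. Drinking lowers osmolality, so any signal that stays flat appears to climb. In both fields, the condition being studied moves the bottom of the fraction, and the top gets the credit.

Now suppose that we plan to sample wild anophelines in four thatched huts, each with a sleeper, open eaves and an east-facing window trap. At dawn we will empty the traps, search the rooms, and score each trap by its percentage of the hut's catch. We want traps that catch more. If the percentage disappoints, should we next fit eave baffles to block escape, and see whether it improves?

Look at what we would be dividing by: a total that our modification can itself change. Whenever a treatment shrinks the reference, an unchanged measurement looks like progress.

Our total includes the mosquitoes in the room, and the eaves are their way in as well as out. If baffles hinder entry, that total can drop as osmolality does after a drink. Imagine ten in the trap and ten in the room, which is 50%. Leave only four in the room and you have 71%. We would announce that escapees were being diverted without having trapped one extra mosquito.

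So a share can gain some twenty points while the catch stays flat or even falls. Results differ between laboratories, and you must check in your own huts. Try the baffles alongside open eaves, but tabulate trap, room and total counts per hut-night. Estimate a baffled-to-open ratio for each, with confidence intervals, allowing for hut, sleeper and date. If the trap count rises and the total holds or grows, diversion is plausible. If only the room count falls, report no demonstrated gain in capture, with restricted entry as a possible explanation.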